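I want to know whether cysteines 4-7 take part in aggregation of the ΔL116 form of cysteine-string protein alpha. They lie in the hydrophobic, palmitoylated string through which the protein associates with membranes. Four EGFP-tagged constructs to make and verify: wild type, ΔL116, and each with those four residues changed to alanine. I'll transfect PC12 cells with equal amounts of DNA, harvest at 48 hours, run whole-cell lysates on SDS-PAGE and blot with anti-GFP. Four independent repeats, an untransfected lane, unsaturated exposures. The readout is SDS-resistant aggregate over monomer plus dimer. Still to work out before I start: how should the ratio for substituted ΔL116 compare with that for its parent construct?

Wild-type CSPα should run mainly as monomer and dimer, whereas ΔL116 should give prominent SDS-resistant material higher up. That aggregation depends on the cysteine string and is linked to its palmitoylation. Cysteines 4-7 sit in the core of the string, and alanine can neither carry palmitate nor form cysteine-mediated links, so replacing them should reduce aggregation.

Could the substitution also weaken membrane binding? It probably will, and less protein would then reach the enzymes that palmitoylate the remaining cysteines. However, that also pushes towards less aggregate, and whole-cell lysates retain any protein displaced into the cytosol. The ratio will still tell me whether aggregation needs these residues, although claiming that they form the contacts themselves would take membrane fractionation and further work. The substituted wild type will show whether the alanines create aggregates on their own.

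I expect substituted ΔL116 to have a markedly lower ratio than its parent, probably approaching the wild-type controls, with signal shifting from the high-molecular-weight bands into monomer.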